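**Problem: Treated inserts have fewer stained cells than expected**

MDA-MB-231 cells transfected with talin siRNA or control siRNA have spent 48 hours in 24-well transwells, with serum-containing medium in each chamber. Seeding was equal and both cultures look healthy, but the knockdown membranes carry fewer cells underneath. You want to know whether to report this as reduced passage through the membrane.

**Possible cause:** Poorly anchored cells may finish crossing and then fall into the well. Long incubations and serum above the membrane favor this, and staining cannot distinguish it from failure to cross.

**What to do:** Look beneath the inserts in both groups. Recover the medium, pellet it and count living cells. Apply 70% ethanol to fix the well bottom, follow with two gentle PBS rinses, and count roughly eight random fields at 100×. Scan the whole bottom if cells are few or clumped.

Calculate each surface's total as mean field count × surface area ÷ field area. This matters because the bottom is nearly six times larger than a 6.5 mm membrane. Add the underside, bottom and floating totals.

**Interpretation:** A steady sum with fewer underside cells points to weaker anchoring. A lower sum supports reduced crossing, provided division and death do not explain it. Test those with a viability stain and a repeat using enough mitomycin C to stop division without killing.

**If the plate was discarded:** Report only reduced underside counts and repeat the experiment. No standard correction factor can recover the missing cells.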